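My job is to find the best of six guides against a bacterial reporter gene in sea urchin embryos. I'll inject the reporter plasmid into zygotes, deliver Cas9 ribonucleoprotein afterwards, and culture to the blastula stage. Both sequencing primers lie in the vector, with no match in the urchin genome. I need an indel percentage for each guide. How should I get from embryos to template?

Stray amplification from this very polymorphic genome would be the usual headache, but the vector primers take care of that. I'm less comfortable with reducing DNA from all over the cell to one number. Mixing something that changes with something that doesn't gives a watered-down answer. I remember the illusion in which people feel both a real and a rubber hand as theirs: a wrong-sided dummy lowers ownership yet leaves the doubled touch strong, and a combined score can lose the difference.

For me, the changing item is plasmid in nuclei, and the static one would be plasmid left in cytoplasm. That is the probable reason why whole zebrafish lysates hide indels. I don't know how urchins distribute injected DNA, but any such background would bias me downwards, and I could end up rejecting all six guides.

So I'll isolate nuclei first, borrowing the fish conditions. I'll homogenise on ice, spin at 10,000 × g for 8 minutes and keep the supernatant. The resuspended pellet goes through 1 M sucrose twice, at 5,000 × g for 8 minutes, and I'll confirm under the microscope that I've recovered nuclei. I'll start at double the genomic Cas9 dose, also a fish rule. With one proven guide and its target on a plasmid, I'll compare the fractions. Higher nuclear editing would confirm the dilution, and I'll then rank all six from nuclear DNA.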